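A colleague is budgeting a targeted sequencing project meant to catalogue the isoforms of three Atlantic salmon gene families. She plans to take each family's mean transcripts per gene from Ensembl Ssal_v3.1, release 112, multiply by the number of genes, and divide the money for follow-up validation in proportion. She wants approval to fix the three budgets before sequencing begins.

Scaling a budget by mean transcript count treats every count as exact, but this annotation goes no higher than ten per gene. A family with many genes at ten could need more validation than its total suggests.

She should tabulate distinct transcripts per gene from the entire unfiltered GTF, treat ten as "ten or more", and calculate the fraction p of each family at that value.

A technical cap is only one possible reason for the ceiling, but it shows what is at stake. If a cap omits an average of e isoforms from each ceiling gene, the family mean falls by p × e. Supposing p were 0.25 and e were 4, a family of forty genes would have forty isoforms with no money assigned. The annotation supplies p but not e, so she cannot calculate a correction from it. Looking up those genes in RefSeq may reveal additional transcripts.

The budgets should be approved as provisional, with each family's ceiling fraction shown and a reserve held until the reads arrive.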